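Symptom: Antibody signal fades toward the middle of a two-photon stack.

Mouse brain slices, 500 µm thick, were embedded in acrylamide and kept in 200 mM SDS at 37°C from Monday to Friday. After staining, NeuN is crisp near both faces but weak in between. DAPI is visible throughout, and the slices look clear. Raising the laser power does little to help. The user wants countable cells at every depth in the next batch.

Likely cause: The slices spent too long in SDS. For this preparation, one to two days gives the best labeling, and depth is already declining by day three, probably because the detergent treatment harms epitopes. Normal DAPI and bright faces do not rule this out. Extending the bath to open up the center is likely to make things worse.

Remedy: Let the antibody's depth profile set the duration.

1. Take uncleared slices, at least 500 µm thick, from three animals. Use tissue fixed for 48 hours at 4°C in 4% paraformaldehyde (PFA) and embedded in 4% acrylamide with no extra PFA.
2. Clear matched slices for 24, 48 or 72 hours at 37°C in 200 mM SDS with 20 mM each of sodium borate and sodium sulfite, pH 8.5–9. This is the comparison that matters most.
3. Wash for one day in PBS containing 0.2% Triton X-100, followed by an hour at 50°C in the same buffer. Do not boil in citrate or exceed 70°C.
4. Apply 5 µg/mL antibody, ideally a direct conjugate, at room temperature. Stop after 18–24 hours so that differences in reach remain visible.
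5. Image from face to face, using the same power and detector settings for all slices.
6. Mask the labeled cells in each plane, and subtract the mean outside the mask from the mean inside. Find the depth where this value falls to half its maximum.
7. Favor the duration with the greatest depth and good brightness. Weak but even staining can mean that few epitopes remain to capture the antibody.
8. For unfamiliar targets, also vary gel PFA, heating and staining temperature individually. Keep changes that help without substantially hurting another target, and stain incompatible targets separately.

Verification: Experience across labs is mixed, so test the fix on your own tissue. Stain a slice for three days and inspect its midplane before committing the batch.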